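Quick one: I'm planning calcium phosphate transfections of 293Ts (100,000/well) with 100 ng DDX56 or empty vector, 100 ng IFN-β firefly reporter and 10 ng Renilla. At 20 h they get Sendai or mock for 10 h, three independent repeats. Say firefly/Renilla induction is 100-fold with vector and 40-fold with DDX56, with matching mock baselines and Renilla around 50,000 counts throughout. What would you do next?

The obvious reading is that DDX56 cuts Sendai-driven IFN-β promoter activation by about 60%. With matching mock baselines and steady Renilla, that difference comes from the induced firefly signal itself.

The thing I'd wonder about is whether overexpression is just making the cells sick, since dying cells would respond poorly. But to explain a drop that large, toxicity would have to remove or disable a good share of the transfected cells. Those same cells carry the Renilla plasmid, so its counts should fall, and basal firefly would probably fall too. Instead, Renilla sits at about 50,000 with or without DDX56, including after infection, and the baselines match. Any modest cell loss would also largely cancel in the ratio. General toxicity doesn't fit these numbers.

So, provided the three repeats agree, I'd take the inhibition at face value and find out where it acts. Drive the same reporter with active RIG-I, MAVS, TBK1 and IRF3-5D, each with or without DDX56, keeping total DNA constant. If DDX56 inhibits the upstream activators but spares IRF3-5D, it acts at or before IRF3 activation. If it inhibits IRF3-5D as well, look at nuclear import or promoter engagement. Then knock down DDX56 and measure endogenous IFNB1 mRNA after Sendai to see whether the native protein does the same job. You'd be building on a sound result: overexpressed DDX56 dampens IFN-β promoter induction.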